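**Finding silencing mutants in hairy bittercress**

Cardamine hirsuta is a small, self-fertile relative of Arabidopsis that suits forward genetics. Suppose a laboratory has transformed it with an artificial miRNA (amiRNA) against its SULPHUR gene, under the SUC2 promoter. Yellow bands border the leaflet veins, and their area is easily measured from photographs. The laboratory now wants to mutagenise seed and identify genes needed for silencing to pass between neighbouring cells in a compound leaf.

Change the promoter before treating any seed. RNA made in companion cells enters the phloem, mostly through primary plasmodesmata, and unloads in young leaves. Vein bands can therefore persist when secondary plasmodesmata, which form across existing walls, are defective. An epidermal source forces the RNA through secondary channels before it can bleach the chlorophyll-rich mesophyll.

1. Drive the amiRNA with ATML1, and verify that expression is epidermal in bittercress.
2. Compare several single-locus lines for pale blades with green veins. Higher doses increase both bleaching and stunting, so choose a clearly pale but fertile parent.
3. Express tagged P19, which sequesters small RNA duplexes, from a mesophyll promoter such as CA1. It should reduce bleaching, while binding-defective P19 should not.
4. Mutagenise the reporter parent and search the M2 for partial regreening across the blade. Compare chlorotic area divided by rosette area with the parent's value. Complete greening is unlikely, because enzymes are redundant and severe channel defects are lethal.
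5. Measure amiRNA abundance. An unchanged level is cleanest, but calculate the mesophyll/epidermis ratio before rejecting a plant with less. A ratio below the parent's suggests impaired movement. A hemizygous reporter or biogenesis mutant helps control for reduced supply.
6. Require normal AGO1 loading. Ideally, SULPHUR mRNA stays at parental levels in isolated epidermis while rising in whole leaves.
7. Immunoprecipitate mesophyll P19 and look for less captured amiRNA relative to miR159.
8. Follow carboxyfluorescein from the upper to the lower leaf surface, and count plasmodesmata between layers. Counts within a layer mix both channel types.

Normal graft or root movement does not disqualify a mutant, and hits may affect general trafficking. Screening for extra bleaching looks less promising. The evidence for this design is limited and comes from Arabidopsis, with no established hit rate, so cross early candidates into both reporters to check its advantage.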